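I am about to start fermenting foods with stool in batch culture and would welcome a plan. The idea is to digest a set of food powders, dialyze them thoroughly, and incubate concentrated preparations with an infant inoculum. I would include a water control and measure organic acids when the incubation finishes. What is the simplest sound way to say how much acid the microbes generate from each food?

Measure every vessel twice, once immediately after inoculation and once at the finish. Food cultures often start with different acid levels despite thorough dialysis, and a final comparison with water counts any initial excess as though it arose during incubation. I would start by calculating each vessel's final minus initial concentration, acid by acid, and subtracting the change in a water control that has also been digested and dialyzed. This tells you net accumulation, which is production less consumption.

I expect the early acid is carried in with the digests. To test that, follow a few foods and the control in triplicate, sampling the digest in medium before inoculation, directly afterward, at 30 minutes and at the end. Acid in the uninoculated mixture cannot have come from stool microbes. I would switch to rapid microbial production as the explanation if the differences were absent there, appeared after inoculation and kept growing over that half hour.

Draw the baselines promptly, compare foods by their changes relative to the control, and publish both sets of numbers.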